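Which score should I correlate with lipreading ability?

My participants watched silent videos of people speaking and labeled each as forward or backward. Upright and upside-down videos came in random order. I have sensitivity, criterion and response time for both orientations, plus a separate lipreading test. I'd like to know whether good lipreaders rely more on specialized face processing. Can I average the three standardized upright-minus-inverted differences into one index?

Use the sensitivity difference alone for now. When orientation varies unpredictably, people may partly equate upright with "forward" and lose time adjusting to flips. Your composite could then correlate with lipreading through distractibility or answering habits.

Before including criterion or speed, collect a control with one orientation per block, reversing the order for half the sample and keeping playback direction random. Expect the sensitivity gap to persist, while the other two may fade. The explanation is still tentative, so ideally allocate new participants randomly to both versions, with matching trial counts, and test the version-by-orientation interaction.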